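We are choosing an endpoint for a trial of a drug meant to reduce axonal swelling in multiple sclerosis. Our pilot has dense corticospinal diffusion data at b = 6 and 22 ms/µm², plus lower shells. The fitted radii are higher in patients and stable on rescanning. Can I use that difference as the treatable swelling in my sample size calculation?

Not yet, because glial processes could reproducibly enlarge those radii. Calculate radius from both the spherical mean (SM) and spherical variance (SV), the normalized zeroth- and second-order harmonic norms, in coherent, high-SNR segments.

Use r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), where y is √b·SM or b^(3/2)·SV/(2bD∥ − 3). Your pulse settings give κ = 7γ²G²δ/(48D₀), taking D₀ ≈ 2.5 µm²/ms, and your lower shells give parallel diffusivity D∥.

Axons alone should give matching answers. If they differ across plausible D∥, don't power the trial on "swelling." Switching to SV removes somas, but processes still inflate it, usually less than SM. Even agreement cannot establish axonal specificity.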